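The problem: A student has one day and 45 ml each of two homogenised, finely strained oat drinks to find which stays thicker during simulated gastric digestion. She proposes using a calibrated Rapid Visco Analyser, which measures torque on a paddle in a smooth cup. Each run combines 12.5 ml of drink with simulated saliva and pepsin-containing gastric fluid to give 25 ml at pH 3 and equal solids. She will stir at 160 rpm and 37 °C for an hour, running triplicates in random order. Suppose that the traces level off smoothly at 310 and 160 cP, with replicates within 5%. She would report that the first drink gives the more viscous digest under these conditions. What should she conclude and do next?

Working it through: Each drink is diluted twofold, meets saliva and then sits in acid with pepsin. Any salivary amylase acts briefly before pH 3 largely stops it, while proteins may aggregate and be partly digested, and soluble fibre persists. Nothing is removed from the cup, so the paddle senses the whole digest. The question is whether its torque reflects bulk thickness.

Bran or acid clots could catch against the paddle and imitate viscosity. However, the drinks are homogenised and finely strained, and catching lumps should produce spikes and poor agreement. Smooth plateaus repeating within 5% argue against that. Continuing sedimentation should cause drift, and fine particles are unlikely to settle much in liquid this thick at 160 rpm.

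Dilution could have taken both samples below the useful range of the instrument, where friction and inertial flow distort readings. At 160 and 310 cP on a calibrated analyser, that concern falls away. These values are high for diluted oat drinks, but fibre, added gums or acid flocculation could account for them, and her claim does not depend on which is responsible.

A smooth cup can also let a gel slide on a watery film. The traces cannot strictly exclude this, but they show no reported collapse or sticking and slipping, and nothing stated suggests a coherent curd. Slip would have to hide about half the resistance of the second digest to reverse the order. Equal solids and randomised runs dispose of unequal concentration and drift through the day.

Triplicates use 37.5 ml of each drink and six hours of instrument time, so the design fits, and the remaining 7.5 ml would not supply another run. None is needed for a gap so far beyond the scatter.

She can conclude with good confidence that the first drink gives the more viscous digest under these conditions. She should go ahead as proposed and report apparent viscosities of 310 and 160 cP, with their replicate spread, at pH 3, 37 °C and 160 rpm.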